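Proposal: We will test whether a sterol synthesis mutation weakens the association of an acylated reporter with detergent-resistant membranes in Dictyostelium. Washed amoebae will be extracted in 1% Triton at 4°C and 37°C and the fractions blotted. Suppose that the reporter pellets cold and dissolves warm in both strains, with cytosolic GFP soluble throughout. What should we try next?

Review: Incomplete lysis would be the usual worry, but fully soluble GFP would dispose of it. My concern is that a graded property is being judged only under very gentle and very harsh conditions. When an outcome is already at its limit, the underlying property can change greatly without moving it. Campylobacter with partly impaired flagella, for instance, can clump and settle normally in saline, yet lag when a trace of detergent is added, possibly because adhesion is weakened.

Here I suspect that cold would preserve even a feeble association and warmth would disrupt even a firm one. You could abandon a mutation that has a large effect.

Next, try a temperature between the two, where normal association should survive and weakened association should fail. Start at 20°C, but since that figure rests on limited trypanosomatid work, pilot several temperatures on parental amoebae. Fix the one at which the reporter starts to dissolve, extract for ten minutes in a controlled block, and compare pellet/soluble ratios over at least three biological replicates.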